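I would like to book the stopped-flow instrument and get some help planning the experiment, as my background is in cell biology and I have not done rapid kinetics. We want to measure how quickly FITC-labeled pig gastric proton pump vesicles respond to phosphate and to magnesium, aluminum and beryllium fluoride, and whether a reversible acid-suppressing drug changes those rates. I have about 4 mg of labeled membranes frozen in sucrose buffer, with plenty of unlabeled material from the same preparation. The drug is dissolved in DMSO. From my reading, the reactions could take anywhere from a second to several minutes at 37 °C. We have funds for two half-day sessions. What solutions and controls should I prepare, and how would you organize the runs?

I would start with manual mixing in an ordinary fluorimeter and save the stopped-flow for reactions finishing within about 30 seconds. Beryllium fluoride will probably need it, while phosphate and especially magnesium fluoride may not. Book your sessions a week apart to allow for analysis.

Leave out aluminum fluoride, which can quench FITC nonspecifically and swamp the small conformational signal. Follow its onset by ATPase inhibition in your unlabeled membranes instead.

Prepare these starting concentrations, which halve on mixing:

- Make everything in potassium-free 50 mM HEPES/Tris, 250 mM sucrose and 2 mM MgCl2, pH 7.0 at 37 °C (this shared buffer stays constant).
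- Dilute labeled membranes to 50 µg/mL, giving 80 mL overall. Thaw only each day's share.
- Prepare separate solutions of 2 to 20 mM Tris phosphate, 20 mM NaF with 10 mM MgCl2, and 8 mM NaF with 2 mM BeSO4. Recheck pH, since fluorescein responds to it. Beryllium is carcinogenic, so arrange handling and disposal beforehand.

In session one, practice and measure scatter with unlabeled membranes, exciting near 495 nm with a 515 nm long-pass filter. Run labeled membranes against buffer to measure bleaching, then against each ligand, averaging five shots over seven or more half-times. Include fluoride without beryllium, and test each complete mixture on free dye for interference.

In session two, compare membranes preincubated for 30 minutes with saturating drug or DMSO, matching drug and solvent (at most 0.5%) in both syringes. Include drug-treated membranes without ligand. Degas your buffer, because bubbles readily form at 37 °C.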